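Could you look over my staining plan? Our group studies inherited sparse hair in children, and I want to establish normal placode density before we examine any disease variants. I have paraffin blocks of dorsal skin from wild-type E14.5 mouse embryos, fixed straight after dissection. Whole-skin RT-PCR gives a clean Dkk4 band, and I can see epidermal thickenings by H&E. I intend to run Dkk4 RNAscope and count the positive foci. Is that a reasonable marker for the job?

Yes, it is. This marker causes trouble in uncultured human fetal skin, where placodes stay at background even when RT-PCR is positive. That work needs an independent placode marker and a probe validated on explants stimulated with WNT3A and RSPO2. Your blocks contain embryonic mouse skin, whose placodes express Dkk4 abundantly, so the ordinary procedure is right.

1. Cut sections perpendicular to the surface, from the same dorsal region of each embryo. Primary placodes are present there at E14.5.
2. Run the mouse Dkk4 probe with the standard positive and negative control probes.
3. Look for strong clusters of epidermal signal, and confirm that they correspond to the thickenings.
4. Count foci per millimetre of epidermis, spacing the sections so that no placode is counted twice. Treat each embryo as one replicate.

You have no need for explant cultures. If a slide comes out blank, read the control probes, then check fixation, pretreatment and embryo stage, as you would after any failed stain.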